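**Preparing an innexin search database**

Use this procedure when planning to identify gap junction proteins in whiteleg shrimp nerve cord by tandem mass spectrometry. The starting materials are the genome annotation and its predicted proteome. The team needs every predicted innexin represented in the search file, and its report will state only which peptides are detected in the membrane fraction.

1. Take all annotated innexins, because the database should cover anything the genome might encode. Genes within a repeated, integrated virus appear to swell this shrimp's innexin count, which matters when claiming host duplication. A peptide list makes no such claim, so the surrounding DNA needs no inspection.
2. Merge identical proteins, keeping every accession, because spectra cannot distinguish them.
3. Add the remaining proteome, contaminants and decoys, so that spectra have competing matches and false discoveries can be estimated. Run the search as usual.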